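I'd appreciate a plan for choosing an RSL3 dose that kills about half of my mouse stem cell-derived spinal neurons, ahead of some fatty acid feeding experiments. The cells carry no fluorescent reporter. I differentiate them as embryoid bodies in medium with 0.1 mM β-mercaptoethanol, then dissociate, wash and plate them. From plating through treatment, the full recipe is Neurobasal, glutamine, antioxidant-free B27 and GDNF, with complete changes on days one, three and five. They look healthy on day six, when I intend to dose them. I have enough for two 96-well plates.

Most people would start with an ordinary dose-response curve in the current medium, and that is the right choice here.

That approach can mislead when β-mercaptoethanol is present during treatment, whether as an ingredient or as carryover. The thiol can protect against RSL3 despite antioxidant-free B27, making vulnerable neurons appear resistant. Findings vary among groups, so test that directly if your treatment recipe ever includes it. Your cells last encounter it before plating, and a wash and three complete changes leave negligible carryover. A single medium condition is enough.

1. Plate at a uniform density, using the density planned for the fatty acid work. Fill the outer wells with buffer to limit evaporation.
2. On day six, prepare twofold RSL3 dilutions in your plating medium, covering final concentrations from 2 µM to below 1 nM. Keep DMSO constant.
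3. Assign at least three wells to each dose, and include vehicle wells and cell-free blanks.
4. On the second plate, repeat the series with 1 µM ferrostatin-1, with its own controls. Reserve a few wells on each plate for imaging.
5. Read viability after 24 hours. Subtract the blank from both treated and vehicle signals, divide the first by the second, and multiply by 100.
6. Fit a sigmoid against log concentration and read off the dose that leaves half the cells viable.
7. In the reserved wells, measure BODIPY-C11 oxidation before widespread death. Your cells have no GFP to overlap with the dye. Oxidation and death that are both suppressed by ferrostatin-1 support ferroptosis.
8. Repeat with independent differentiations to see how much the midpoint moves.

Take that dose into the feeding experiments, with one dilution on either side to allow for variation between batches. You can read the curve as the sensitivity of your neurons in this medium.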